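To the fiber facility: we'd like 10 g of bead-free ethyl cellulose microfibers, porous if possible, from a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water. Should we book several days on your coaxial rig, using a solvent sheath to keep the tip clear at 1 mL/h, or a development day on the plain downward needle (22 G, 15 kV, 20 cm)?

The coaxial option adds hardware to cure a fault while leaving the customary speed unquestioned. Some faults belong to a particular range of speeds, and get mistaken for permanent ones because a modest increase aggravates them. Clogging here worsens near 10 mL/h, but eases far above that, probably because the solution exits before it dries. A sheath would have you spinning for about fifty hours unnecessarily.

Please book the plain needle. Your solution can run steadily at 100–150 mL/h, with the cone recessed in the bore. It lands as porous, bead-free microfibers rather than wet drops, with better uniformity than at 1 mL/h.

Using our hood and grounded collector, we'll go through 1, 10, 30, 60, 100 and 150 mL/h regardless of the intermediate results, and image the dried samples. At the fastest reliably steady rate giving separate, unbeaded fibers, your order should take under an hour.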